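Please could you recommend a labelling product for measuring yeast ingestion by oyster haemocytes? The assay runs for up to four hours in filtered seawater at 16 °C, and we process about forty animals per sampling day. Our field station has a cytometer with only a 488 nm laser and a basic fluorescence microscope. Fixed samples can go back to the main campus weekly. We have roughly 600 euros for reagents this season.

I would buy Alexa Fluor 488 zymosan BioParticles from Thermo Fisher. These yeast cell wall particles suit your laser, tolerate fixation and stay bright in acidic phagosomes. A vial or two plus trypan blue should fit your budget, but get a quote and check the particle count against your season's needs.

For each animal, start with 100,000 haemocytes and five to ten particles per cell, which means 20 to 40 million particles per sampling day before replicates and controls. Pilot one, two and four hours at 16 °C and choose a time before uptake plateaus. Just before reading, add trypan blue to about 0.1% to quench external particles. Check quenching on particles alone in seawater, as it can be incomplete, and filter the dye first. Include a pooled control with about 10 µg/mL cytochalasin B, since ice alone may not stop uptake in cold-adapted animals.

The alternatives worth considering are these:

- Heat-killed baker's yeast labelled with FITC is best if you need whole yeast or have many sampling days, because it costs very little. Use 0.1 mg/mL FITC in carbonate buffer at about pH 9 for an hour, wash thoroughly and freeze one batch in aliquots. It quenches well, but dims in acidic compartments.
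- pHrodo Green zymosan is useful if acidification is your question. It is expensive at your throughput and may underestimate ingestion if phagosomes acidify weakly.

Read the quenched samples live at the station, because fixation lets trypan blue into cells. For backup, fix a separate aliquot in 2% formaldehyde in seawater and keep it cold and dark. At campus, that gives total cell-associated particles, or internal counts by confocal microscopy.

Oyster haemocytes clump and stick quickly, so hold haemolymph on ice, use low-binding tubes and stagger animals in batches of ten. A quick microscope check of each bleed for gametes and debris will save you wasted reagent.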